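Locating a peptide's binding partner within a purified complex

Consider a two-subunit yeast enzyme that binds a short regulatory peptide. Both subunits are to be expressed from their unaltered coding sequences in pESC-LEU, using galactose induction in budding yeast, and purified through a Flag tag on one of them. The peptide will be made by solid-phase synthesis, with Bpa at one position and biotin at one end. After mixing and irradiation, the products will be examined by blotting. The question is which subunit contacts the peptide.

The ordinary expression and cross-linking procedure is appropriate here. The combination of pESC-LEU and Bpa needs attention when yeast must insert Bpa at an amber codon, because bench experience indicates that a leucine tRNA gene beside the vector's LEU2 marker greatly reduces that incorporation. In the present design, Bpa enters the peptide by chemical synthesis. The cells translate only ordinary coding sequences, and the vector has no influence on how much Bpa the probe contains.

The experiment proceeds in five steps.

1. Clone the two genes into the two expression cassettes of stock pESC-LEU, and sequence the inserts. Select transformants on medium lacking leucine, grow them in raffinose and induce with galactose.

2. Lyse the cells under native conditions and recover the complex on anti-Flag resin. Elute with Flag peptide, and exchange the protein into a buffer that supports binding. A stained gel shows where each subunit runs.

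3. Mix the complex with the Bpa peptide at a concentration near or somewhat above its dissociation constant, and let binding reach equilibrium in dim light. Prepare a second mixture that also contains an excess of unmodified peptide, as is standard for distinguishing specific binding from chance encounters.

4. Divide each mixture, and irradiate one portion on ice at about 365 nm. Excited benzophenone reacts with nearby carbon–hydrogen bonds, joining the peptide covalently to the protein against which it rests. Keep the other portion dark.

5. Separate the samples by SDS-PAGE, transfer them and probe with streptavidin. Because the peptide is small, a labeled subunit runs close to its normal position. Specific labeling requires light and is diminished by the competing peptide.

Express the enzyme from the unmodified vector, and assign the contact to whichever subunit gains a light-dependent biotin signal that the unmodified peptide competes away.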